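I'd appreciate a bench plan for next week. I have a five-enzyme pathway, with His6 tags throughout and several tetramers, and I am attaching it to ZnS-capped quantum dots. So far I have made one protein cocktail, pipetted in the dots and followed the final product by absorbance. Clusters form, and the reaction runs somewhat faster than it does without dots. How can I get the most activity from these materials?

Your rates arise from enzymes that stick almost as soon as they meet a dot, so the pipetting sequence probably decides their neighbors. Replace the cocktail with single additions to the dots, from first reaction to last, gently mixed and 10 minutes apart. Cocktails tend to be slower, and last-to-first loading slowest. For a possible extra gain, precede each enzyme with a fifth of the dots, spacing every addition equally. Success elsewhere is uneven, so verify both against cocktail and dot-free controls in unshaken triplicates, holding enzyme concentrations and final incubation constant.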